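Dear colleague,

A control video is supposed to show psychologists how volunteers feel when nobody has induced detachment in them. Yet nature footage, watched alone in a dim room, brings on some detachment itself, so the real induction appears less powerful.

Fresh crushed rock is supposed to give geochemists the background against which to measure weathering products. It can yield more extractable material than weathered rock, probably from surfaces made by crushing, so subtraction undercounts the products. In each case, the supposed zero already contains something like the effect.

Now to your plan.

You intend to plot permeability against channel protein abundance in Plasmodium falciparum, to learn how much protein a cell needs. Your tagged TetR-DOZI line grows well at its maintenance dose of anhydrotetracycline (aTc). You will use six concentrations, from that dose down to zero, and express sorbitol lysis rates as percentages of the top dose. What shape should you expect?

Your hundred per cent is defined by a prepared sample, and normalising to it erases whatever the preparation has done. The top dose is your video and your fresh rock. It may already give reduced permeability, probably because aTc doesn't fully restore translation. I can't predict the shape, but you might capture only the low, flat end of the curve and conclude that cells have protein to spare.

A thriving line can be defective at every dose, so equal rates cannot show that normal abundance is unnecessary. Run the unmodified parent at matched stages, with and without aTc. Plot absolute permeability, the reciprocal of lysis half-time, and compare every dose with the parent. Put abundance on the parent's scale too, using an antibody against the native protein, since the parent has no tag.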